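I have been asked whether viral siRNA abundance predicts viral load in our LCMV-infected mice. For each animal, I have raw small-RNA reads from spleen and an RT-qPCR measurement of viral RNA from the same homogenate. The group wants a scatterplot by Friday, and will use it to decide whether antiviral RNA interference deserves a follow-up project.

My siRNA axis could easily become a second measure of viral load. LCMV yields abundant, apparently largely Dicer-independent RNAs that probably come from viral mRNA 5′ ends. They carry a non-templated 5′ G and peak at 20 nt, but longer versions would enter a simple 21–23-nt count.

I will align locally to mouse plus complete viral segments, count multimappers once, and allow up to three soft-clipped bases, including them in read length. After checking whether the reference already contains the G, I will flag reads starting with it at any of the four termini. Reverse-strand records show it as a trailing C. Other terminal reads stay, because likely siRNAs concentrate there too.

For each mouse, I need 1,000,000 × unflagged viral 21–23-nt reads ÷ host miRNA reads. I will plot that, then plot it again with flagged reads of those lengths restored, since the inflation is unquantified and filtering may cost real siRNAs. Unless both strands peak near 22 nt, my axis label will be "candidate siRNA-sized reads."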